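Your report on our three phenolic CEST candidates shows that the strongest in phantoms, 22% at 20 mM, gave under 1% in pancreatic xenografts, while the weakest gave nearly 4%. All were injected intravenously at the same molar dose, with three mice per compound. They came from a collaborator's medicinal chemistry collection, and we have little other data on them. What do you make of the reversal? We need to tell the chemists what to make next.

My best bet is that the reversal reflects how much free compound reaches the tumor. CEST needs millimolar concentrations, so delivery can easily outweigh phantom performance. I would provisionally build on the 4% compound, after checking that all three mice support that average.

For the failed candidate, consider these causes in order:

- Albumin binding is common in medicinal chemistry collections and can both restrict delivery and quench the signal. Lower lipophilicity usually helps.
- Phenols can be cleared rapidly, and glucuronidation or sulfation removes the very proton you detect. Neighboring substituents may slow this, but also change exchange rates.
- Exchange may be unfavorable at tumor pH and body temperature, which calls for tuning the phenol's acidity and hydrogen bonding.
- Poor solubility may cause precipitation on injection, requiring reformulation or a solubilizing group.

Start by scanning all three in buffer and mouse plasma at 37 °C and pH 6.5 to 7.4, using your in vivo settings. Measure solubility and unbound fraction alongside. Then quantify parent and conjugates in plasma and tumor by LC-MS at your imaging time. Little parent in tumor implicates delivery or metabolism, while plenty implicates binding or exchange.

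Ask the chemists for existing polar analogs of the 4% compound now, and hold new synthesis until those results arrive. Rank future candidates by contrast in plasma, solubility and tolerated dose.

If delivery limits the failed candidate, also consider its O-acetyl ester. Acetylated salicylate (aspirin) hydrolyzes within minutes and can give more kidney contrast than salicylate itself, possibly through weaker albumin binding. This may not carry over to your compounds or tumors, so confirm hydrolysis and compare in vivo, as the ester will lack the phenolic peak in buffer.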